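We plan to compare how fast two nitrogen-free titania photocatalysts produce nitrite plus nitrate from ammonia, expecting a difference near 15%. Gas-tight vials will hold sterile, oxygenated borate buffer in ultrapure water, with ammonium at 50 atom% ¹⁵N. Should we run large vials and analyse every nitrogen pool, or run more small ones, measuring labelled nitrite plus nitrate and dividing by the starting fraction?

Most people would worry about ammonia escaping, but your vials are gas-tight.

More interesting is your reliance on a starting value, because any drift in it would be booked as a difference in rate. In lake water, organisms regenerate unlabelled ammonium, and unequal dilution of the tracer could fake a 10–15% effect despite excellent replicates. There you would track ammonium labelling or check with ¹⁵NO₂⁻.

That requires a source of fresh ammonium, however. Your vials have no organisms, no organic nitrogen and no nitrogen in the catalysts, so the starting fraction remains a sound divisor. Take the second option. Use the extra small vials for replicated time points, divide each product slope by 0.50, and compare the catalysts directly.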